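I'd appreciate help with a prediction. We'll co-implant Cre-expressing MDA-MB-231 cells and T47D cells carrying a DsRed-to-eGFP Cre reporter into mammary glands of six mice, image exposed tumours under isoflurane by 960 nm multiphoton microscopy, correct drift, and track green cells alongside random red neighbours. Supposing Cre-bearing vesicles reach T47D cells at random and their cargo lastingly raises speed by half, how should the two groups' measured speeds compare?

I start with what the measurement responds to. Speed comes from cell displacement, while green records a past recombination event. Because delivery is random, green cells should not have been faster beforehand, and because the effect lasts, it should still be present once eGFP has accumulated. Nearby red cells share the same anaesthesia, surroundings and residual drift.

Could making eGFP instead of DsRed itself change speed? To mimic or erase this effect, the swap would have to alter motility by tens of percent. Both proteins are generally well tolerated and are made from the same reporter in the same line, so I would expect a much smaller difference. Both can also be imaged at 960 nm. With inert cargo, I would therefore expect nearly equal speeds.

Could anything hide the effect? Some red cells may have received cargo without switching. If, for illustration, a tenth had, the ratio would be 1.5 divided by 1.05, or about 1.43. Erasing the contrast would require most red neighbours to be affected, which nothing here suggests.

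I expect the green cells to move about 1.5 times as fast as their red neighbours, perhaps slightly less because of unswitched recipients and tracking noise.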